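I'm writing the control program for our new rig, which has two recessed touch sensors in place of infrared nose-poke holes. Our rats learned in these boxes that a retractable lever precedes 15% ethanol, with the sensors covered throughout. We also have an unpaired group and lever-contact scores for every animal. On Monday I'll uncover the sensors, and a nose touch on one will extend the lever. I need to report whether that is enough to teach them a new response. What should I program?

The usual choice is one session, before extinction weakens the cue, but with ethanol cues that session can miss real conditioned reinforcement. Preference may occur only in certain later sessions and only among sign-trackers, the rats that engaged the lever. Changing sensors gives you no reason to dismiss that risk.

Program four daily sessions, Monday through Thursday, with the port removed and no ethanol. Classify sign-trackers beforehand. The first three active touches each earn 2.5 seconds of lever, followed by a variable-ratio 2 schedule. Inactive touches earn nothing. Allow 30 minutes from the first active touch, quitting at 60 if there is none.

Your estimate is paired (active − inactive) minus unpaired (active − inactive). Model group, sensor and session together, with planned, corrected comparisons that include sign-trackers against other paired rats.

Briefly uncovering the sensors on Sunday won't ensure a Monday effect, and masking by exploration is unproven. Findings also vary: the delay rests on one laboratory's nose-poke work, whereas others commonly detect food-cue effects in one session without describing habituation. Plot each day to learn your rig's timing.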